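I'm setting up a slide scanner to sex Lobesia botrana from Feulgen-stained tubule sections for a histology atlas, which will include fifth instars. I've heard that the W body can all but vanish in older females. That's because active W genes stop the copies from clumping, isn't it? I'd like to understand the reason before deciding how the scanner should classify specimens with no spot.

The spot comes from W copies massed in a polyploid nucleus. It is clear in third instars, minute or sometimes invisible in fifths, and in pieces in adults. Gene activity is a plausible reason, but the appearance alone doesn't demonstrate it, and some blanks could be tiny bodies escaping notice. Either way, a blank fifth instar may be female. Use third instars to illustrate a clear body. Label your fifth instars by their gonads, and let the scanner take over only after it cleanly separates those known sexes in a blind test.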